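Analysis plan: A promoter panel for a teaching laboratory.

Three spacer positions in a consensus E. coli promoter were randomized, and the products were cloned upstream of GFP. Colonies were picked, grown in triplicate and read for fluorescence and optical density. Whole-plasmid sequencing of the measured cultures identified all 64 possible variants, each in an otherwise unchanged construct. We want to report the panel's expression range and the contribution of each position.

Near-optimal promoter libraries can show a false ceiling when their strongest members fail to form colonies, which is detected by comparing yield and composition with weak and promoterless controls. Here, all 64 possible variants were recovered intact and measured, so none is missing and those controls are unnecessary.

We will subtract background, normalize fluorescence to density, and average by variant. The lowest and highest means, with confidence intervals, will define the range in this construct. Regressing log expression on base identity, with variants weighted equally, will estimate each position's contribution.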